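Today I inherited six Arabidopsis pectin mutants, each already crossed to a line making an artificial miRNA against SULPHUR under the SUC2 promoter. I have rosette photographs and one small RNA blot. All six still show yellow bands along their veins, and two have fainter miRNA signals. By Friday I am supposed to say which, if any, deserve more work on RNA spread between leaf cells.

Answering "none" could discard real movement mutants. Those bands partly reflect phloem delivery through primary plasmodesmata, which can hide faulty secondary ones. I need crosses to an ATML1-driven reporter, where epidermal miRNA must traverse secondary plasmodesmata to bleach mesophyll. I will look for partly greener blades, ideally with SULPHUR still silenced in the epidermis. The two with faint signals stay in, because low abundance can accompany poor movement. For each, I will divide mesophyll miRNA by epidermal miRNA. A ratio below the reporter parent's would suggest impaired transfer.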